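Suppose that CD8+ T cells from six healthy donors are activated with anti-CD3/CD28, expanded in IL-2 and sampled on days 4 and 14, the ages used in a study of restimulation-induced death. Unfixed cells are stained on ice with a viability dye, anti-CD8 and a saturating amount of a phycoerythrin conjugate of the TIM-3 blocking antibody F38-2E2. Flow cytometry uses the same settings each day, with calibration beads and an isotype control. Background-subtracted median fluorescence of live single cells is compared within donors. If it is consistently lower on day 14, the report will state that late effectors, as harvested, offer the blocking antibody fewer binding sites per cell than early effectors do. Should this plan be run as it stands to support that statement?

The quantity claimed is the number of sites available to this antibody per cell at harvest. The issue is whether anything else could consistently lower the fluorescence on day 14.

Because F38-2E2 is a blocking antibody, ligand already bound to TIM-3 could compete with it. Shedding could also remove its target. Masking would undermine a claim about total TIM-3 protein, but a masked or shed site is unavailable to the antibody, so both fall within the statement as worded.

The antibody could crosslink TIM-3 and drive internalization, but staining on ice suppresses trafficking. Saturation removes concentration as a limiting factor, and there is no fixative to alter the epitope. Phycoerythrin is bulky, but any crowding would chiefly undercount the more densely labeled cells, narrowing a real difference.

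Activation and IL-2 change cell size as well as receptor expression, and day 4 blasts are expected to be larger. The accompanying differences in autofluorescence and nonspecific binding are addressed by background subtraction and the isotype control. Smaller late cells might carry fewer sites at an unchanged surface density, but the claim is per cell and would still hold. Dead cells and aggregates are gated out, while fixed settings and calibration beads cover instrument drift across the ten days.

Finally, comparison within donors removes baseline differences between people, and a decline in all six would give a two-sided sign-test probability of about 0.03. The statement makes no claim that the decline explains restimulation-induced death, so it needs no functional test.

A consistently lower signal would therefore support the proposed wording, and the plan should be run as it stands.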